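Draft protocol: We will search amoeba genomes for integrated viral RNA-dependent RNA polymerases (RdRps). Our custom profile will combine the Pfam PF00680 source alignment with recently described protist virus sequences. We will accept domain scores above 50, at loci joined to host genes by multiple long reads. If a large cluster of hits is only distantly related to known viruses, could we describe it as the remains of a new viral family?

Comments: Contamination from food bacteria would be the usual objection, but the reads linking each locus to host genes dispose of it.

The less visible issue is that the new model reuses old training data. Any misfiled family in those data is passed on, and adding correct examples does not remove it.

The alignments for PF00680 and PF05919 have included reverse transcriptase (RT) relatives, which is why strong matches to them don't establish viral origin. Your profile is untested, but may inherit that behaviour. If so, an expanded retroelement family could produce just such a large, distant cluster, and be wrongly described as viral. Before making the claim, do the following.

1. Infer a tree from the combined alignment, identifying groups by members with established functions.
2. If RdRps and RTs both appear, build a profile from each. If not, still compare candidates against known RTs.
3. Keep hits whose RdRp bit score is the higher, using withheld examples of both families to define near ties.
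4. Require two further supports, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.
5. Place survivors in a tree containing both RTs and viruses, and pursue the cluster only if it falls among the RdRps.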